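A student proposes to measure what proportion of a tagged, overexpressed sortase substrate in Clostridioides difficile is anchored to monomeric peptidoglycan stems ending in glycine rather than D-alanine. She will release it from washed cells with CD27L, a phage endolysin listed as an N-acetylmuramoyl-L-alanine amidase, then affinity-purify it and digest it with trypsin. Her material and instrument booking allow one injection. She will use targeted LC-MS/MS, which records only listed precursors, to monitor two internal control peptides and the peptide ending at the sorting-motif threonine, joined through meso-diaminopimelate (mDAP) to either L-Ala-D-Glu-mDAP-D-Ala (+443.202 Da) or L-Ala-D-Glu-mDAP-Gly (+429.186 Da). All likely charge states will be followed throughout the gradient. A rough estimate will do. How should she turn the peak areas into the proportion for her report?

The tempting calculation is the glycine area divided by the sum of both areas, so let's see what could spoil it. The two peptides differ by one methyl group, so unequal ionization should be tolerable for a rough estimate. Charge states and retention times are covered. The added masses also fit the two tetrapeptides, with the stem's own mDAP providing the link.

But those masses assume that the stem has been cut cleanly from its sugar, just before L-alanine. That comes from the enzyme's listing, which at best describes its action on ordinary wall stems. She needs it to cut the rare stem carrying a whole protein, in a wall that I know to be unusual, with heavily deacetylated glucosamine and many 3-3 cross-links.

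Doesn't release of the protein prove that cut happened? I don't think so. Cutting neighboring stems can dissolve the wall and free a protein whose own stem still bears sugars. Washed cells also retain their own hydrolases, which could trim the glycan or the stem during digestion. She could therefore purify plenty of protein with little of its anchor at either listed mass. I can't say that will happen, but nothing given establishes the product.

Now imagine the run. Both control peptides would look fine, since they report only on the protein and its digestion. The anchor channels might be empty, or contain a minor fraction whose glycine share need not represent the rest. With only listed precursors recorded and no second injection, she could never recover the missing forms. A broader acquisition costs some sensitivity, but an overexpressed, purified protein can probably afford that.

So I would have her change the method before injecting, to high-resolution full scans with data-dependent fragmentation, keeping her targets as priorities. She should identify anchor forms through fragments of the shared threonine-ending peptide, allowing sugar-bearing and trimmed stems. Then she can sum the full-scan areas of glycine-ending monomers and divide by the total for glycine-ending and alanine-ending monomers, reporting an approximate share of those two recovered classes.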